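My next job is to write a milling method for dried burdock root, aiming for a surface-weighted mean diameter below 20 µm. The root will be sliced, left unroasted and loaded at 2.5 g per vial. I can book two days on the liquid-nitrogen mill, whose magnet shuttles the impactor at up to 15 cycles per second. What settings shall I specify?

My instinct is to fix one control at its ceiling and think only about time. That assumes excess is at worst wasteful. Often it is actively harmful, because competing effects grow until they outweigh the benefit. I remember that chemists labelling ketones in river organic matter get nearly as little product from a large reagent excess as from too little, with no known explanation.

Rate is my dose. If I overdo it, I could spend both days extending runs and then report, wrongly, that 20 µm is unattainable.

Dried root can stick near 30 µm at 15 per second despite added cycles, while reaching half that at 10. Perhaps the impactor gets turned back mid-stroke. Those sizes belong to one root in one machine, so I need my own curve. Day one goes to rates of 8, 10, 12 and 15, at my real load, with four 3-minute cycles and laser sizing. On day two I'll remill fresh loads around the best rate, then test cycle lengths from one to five minutes there, and specify the shortest on the plateau.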